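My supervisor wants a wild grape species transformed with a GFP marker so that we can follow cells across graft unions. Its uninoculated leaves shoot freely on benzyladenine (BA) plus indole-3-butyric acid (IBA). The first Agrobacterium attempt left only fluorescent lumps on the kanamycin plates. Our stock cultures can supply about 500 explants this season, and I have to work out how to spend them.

It is tempting to put everything on the familiar recipe, but its record comes entirely from uninfected leaves. Those lumps tell me that the gene gets in and shoot formation then stalls. I should spend the material testing media on inoculated tissue under selection, and I should try another auxin, since merely raising IBA may leave me where I am.

I cannot afford a full grid. A reasonable starting point for grapevine is 2.5 mg/L BA with 0.4 mg/L indole-3-acetic acid (IAA). That rests on very few shoots from one cultivar, so I will bracket it closely with 0.3 and 0.5 mg/L IAA. Each dose gets 150 explants, enough for a 95% chance of a shoot if the true rate is 2%. The remaining 50 go on our IBA recipe. I will split every treatment across infection batches and at least four plates.

Nothing goes back onto the old hormones between preculture and shoot formation. My score will be independent fluorescent shoots divided by explants inoculated. If all fail, I will widen the grid next season.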